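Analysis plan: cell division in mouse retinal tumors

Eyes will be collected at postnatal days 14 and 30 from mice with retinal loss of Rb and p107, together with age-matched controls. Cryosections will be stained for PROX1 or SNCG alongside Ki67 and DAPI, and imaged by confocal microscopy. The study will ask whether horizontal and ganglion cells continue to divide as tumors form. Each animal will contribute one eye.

Rationale. In RB1-null human retinal organoids, proliferating cone precursors express PROX1 and SNCG, so pairing either with Ki67 scores tumor-like cells as neurons. Whether these mice share that overlap is unknown, and a small pilot will determine the panel.

Step 1. We will select a cone marker, starting with RXRγ. Because its use for correcting counts is not validated, it must label cones and any cone-like tumor cells while sparing control ganglion and horizontal cells. CRX or OTX2 will be tried if it fails.

Step 2. A few mutant and control sections from each age will receive DAPI, Ki67, the cone marker, and PROX1 or SNCG. All four will be on one section, since adjacent sections cannot establish a single cell's identity.

Step 3. Each lineage-positive cell will be inspected through a z-stack. Overlap will be calculated as cells carrying both lineage and cone markers divided by all lineage-positive cells, and calculated again for the Ki67+ subset. Neither retinal layer nor a second neuronal marker will substitute for this reading.

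Step 4. Whatever the overlap, cycling candidates will be examined with a further panel containing VSX2 before being called neurons. Those that are positive will be listed as likely progenitors.

Step 5. The animal will be the unit of analysis. We will report Ki67 within each class and estimated numbers per retina, because an enlarging tumor dilutes percentages.

Step 6. The panel will be fixed before the main series is stained. If overlap is rare, we will keep the original three-color panel with the VSX2 check. If it is more than rare, every counting section will carry the cone marker, only cone-negative cells will enter the candidate neuron count, and cone-positive cells will be reported separately.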